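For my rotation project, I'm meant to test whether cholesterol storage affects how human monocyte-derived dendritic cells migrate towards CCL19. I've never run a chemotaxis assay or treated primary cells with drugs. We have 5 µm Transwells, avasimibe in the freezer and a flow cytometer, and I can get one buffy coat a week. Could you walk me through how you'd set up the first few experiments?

I'd get migration working without drug first, then establish a dose, and only then compare treatments. The cells must be matured, because immature DCs express little CCR7, the CCL19 receptor.

1. Make the cells. Isolate CD14 monocytes and culture at 1 million/mL in RPMI with 10% FBS, 50 ng/mL GM-CSF and 20 ng/mL IL-4, feeding on day three. On day five, mature for 48 hours with TNF, IL-1β and IL-6 (10 ng/mL each) plus PGE2 (1 µg/mL), which strongly promotes migration. Check CD83 and CCR7, and freeze spare monocytes.

2. Use that first batch to establish the assay. Put 600 µL RPMI with 0.5% BSA beneath each 24-well insert, containing 0, 10, 100 or 300 ng/mL CCL19. Add 100,000 cells in 100 µL on top, in duplicate, and incubate for three hours at 37°C. Check for bubbles under the membrane. Include CCL19 on both sides to measure undirected movement.

3. Collect the lower chamber and count live cells by flow with counting beads. Divide by the count from input cells plated without an insert. Expect tens of percent to migrate, well above background. If few do, check CCR7 and try fresh chemokine before buying 8 µm inserts.

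4. With the second donor, try 0.3, 1, 3 and 10 µM avasimibe during the last 24 hours of maturation, keeping DMSO at 0.1% throughout, including controls. Premix the drug in warm medium. Choose the lowest dose that reduces cholesteryl esters while preserving viability. Use a cholesterol/ester kit, since BODIPY also stains triglyceride stores.

5. Compare untreated, DMSO and avasimibe cells in four to six donors, using one serum lot and a submaximal CCL19 dose. Wash, load equal live numbers, and analyse results paired by donor.

Stain for CCR7 and CD83 each time, so you can distinguish altered maturation from altered movement. If you find an effect, confirm it with SOAT1 knockdown or a second inhibitor such as pactimibe. Avasimibe can also suppress glucosylceramide synthase in activated human CD4 T cells, though whether it does so in DCs is uncertain. Before crediting cholesterol storage, ask a lipidomics core whether the hexosylceramide-to-ceramide ratio falls, and test whether eliglustat, a selective inhibitor of that enzyme, reproduces the migration change.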